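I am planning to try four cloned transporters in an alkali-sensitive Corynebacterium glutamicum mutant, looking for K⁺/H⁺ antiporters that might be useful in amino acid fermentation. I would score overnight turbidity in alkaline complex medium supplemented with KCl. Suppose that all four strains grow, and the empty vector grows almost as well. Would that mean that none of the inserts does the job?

I would be wrong to write off all four, because a medium that supports the vector cannot give me a yes/no answer. In E. coli KNabc, 87 mM KCl lets negatives grow at pH 8.0, leaving real antiporters only a relative advantage. I don't know whether my Corynebacterium behaves that way, so I need to check with controls.

More alkali is tempting, but in KNabc pH 8.5 can stop a genuine positive. My first trial should instead be medium buffered at pH 8.0, with no KCl or NaCl added, scored at 24 hours. I need the vector, a known potassium carrier such as RDD, and a sodium-only antiporter. I want all three growing at pH 7.0 and just the potassium carrier at 8.0. Failing that, I will try other pH or KCl levels.

Even then, a clear tube could hide a weakly expressed or low-affinity transporter, and a cloudy one will need a vesicle assay with sodium-free KCl. I will keep all four inserts and score them once the controls separate.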